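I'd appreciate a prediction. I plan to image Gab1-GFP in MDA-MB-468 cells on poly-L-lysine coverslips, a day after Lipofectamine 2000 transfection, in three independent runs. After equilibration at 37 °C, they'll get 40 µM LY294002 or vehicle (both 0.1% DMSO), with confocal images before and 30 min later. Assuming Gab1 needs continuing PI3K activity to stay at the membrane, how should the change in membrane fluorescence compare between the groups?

Gab1 has a PH domain that binds PIP3, the lipid made by PI3K at the plasma membrane. MDA-MB-468 cells lack PTEN, so PIP3 is high and can hold Gab1 there without added growth factor. LY294002 enters cells quickly and blocks PI3K at 40 µM. Other phosphatases, including SHIP2, continue to remove PIP3, so 30 minutes should allow substantial depletion even without PTEN.

Could the solvent itself dislodge Gab1? At 0.1%, DMSO is well below the levels that usually disturb membranes, and both groups receive the same amount, so it cannot account for a difference between them.

Membrane fluorescence should therefore fall clearly more with LY294002 than with vehicle. In treated cells, the bright rim should fade as Gab1-GFP moves into the cytoplasm, with total cell fluorescence roughly conserved. Vehicle cells should keep their rim, apart from slight bleaching. Expressed as each cell's membrane-to-cytoplasm ratio relative to its starting value, the result should be a marked drop with inhibitor and little change with vehicle in all three runs.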